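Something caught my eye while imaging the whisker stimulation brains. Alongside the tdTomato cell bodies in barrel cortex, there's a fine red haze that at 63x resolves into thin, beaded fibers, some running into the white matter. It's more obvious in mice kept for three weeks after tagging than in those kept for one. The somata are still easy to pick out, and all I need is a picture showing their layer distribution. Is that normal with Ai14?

Yes, that's normal with Ai14. Its tdTomato is untargeted and very bright, so it fills the whole neuron. The beaded fibers are axons with their boutons, and those in the white matter are projections leaving the cortex or arriving from tagged cells elsewhere, such as the thalamus. The protein keeps accumulating and spreading into fine processes after recombination, which is why three weeks looks hazier than one.

For the layer picture, use a 10x objective and tile from pia to white matter, with DAPI to show the boundaries. Set the exposure so the somata sit just below saturation, and the haze will mostly recede. On a confocal, a single plane or a projection of 10 to 20 µm looks cleaner than a full stack, which piles up fibers. Skip antibody amplification, since it would only brighten them further.

If the haze still distracts, raise the black level modestly or apply rolling ball background subtraction with a radius larger than a soma, treating all images alike and noting it in the legend. Layer 4 shows up as a dense DAPI band, and a VGLUT2 stain will outline the barrels if you want a firmer landmark.

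Either set of brains will do, though the one-week mice will probably give the cleanest figure. Just keep the survival time matched in any side-by-side panels.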